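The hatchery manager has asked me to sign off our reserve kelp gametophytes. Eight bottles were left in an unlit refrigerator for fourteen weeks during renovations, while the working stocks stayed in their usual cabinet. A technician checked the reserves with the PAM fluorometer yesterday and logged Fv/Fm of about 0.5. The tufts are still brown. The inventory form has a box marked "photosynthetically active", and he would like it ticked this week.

That box is a claim about what the tufts do in light, and so far we have only tested them in the dark. Whatever photosystem II remains can return a respectable Fv/Fm even when the cells cannot sustain electron flow. Brown colour is no guarantee either, because pigment can outlast transport. The evidence for this mismatch is narrow and comes from glacier algae, so I do not know whether kelp behaves alike. A rapid light curve on each bottle will tell me.

First I will use the working stocks to find a light range that saturates healthy gametophytes. Nine steps of 20 seconds is a reasonable starting design, though I expect to need far less light than ice algae do. Those stocks will also be my reference, as nobody ran curves before storage.

Next I will darken each sample for fifteen minutes, calculate Fv/Fm as (Fm − Fo)/Fm, and take the same sample through the steps. At every irradiance E, I need the fluorescence F and the pulse-saturated maximum Fm′. These give Y = (Fm′ − F)/Fm′ and, assuming both photosystems receive equal light, a relative transport rate of rETR = 0.5 × Y × E.

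For responsive bottles I will fit rETR = E/(aE² + bE + c), whose peak is rETRmax = 1/(b + 2√(ac)), and set that beside the reference. An unresponsive bottle gets logged as "transport undetectable" once filtered seawater and the working stock have shown that the instrument is behaving. I will also tally pigmented and empty cells under the microscope, watching for collapse and chytrid fungi.

I tick the box only for bottles with measurable transport. The others may be dormant, so they go back in the cabinet for at least a week of repeat curves before anyone discards them. Meanwhile, the form will read: "Variable fluorescence present; photosynthetic activity not yet established."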